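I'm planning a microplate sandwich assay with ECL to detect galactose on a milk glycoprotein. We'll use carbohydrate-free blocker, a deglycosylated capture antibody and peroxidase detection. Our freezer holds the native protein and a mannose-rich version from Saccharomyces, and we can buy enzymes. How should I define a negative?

Sugars in the blocker are the familiar hazard, but yours has none. The subtler temptation is to pick a baseline because its design says it should be silent. If it responds anyway, real signals vanish beneath it. Fluorescent tension sensors show this: controls built to bear no force can report more tension than the working sensor, for uncertain reasons.

Choosing your yeast version could similarly make galactosylated milk protein look negative. On arrays, Pichia protein showing only high-mannose N-glycans can bind ECL more strongly than a galactosylated form does. Evidence across labs is mixed, and for Saccharomyces on plates this is only a suspicion, so titrate yours against buffer-only wells.

I would define the negative with β1-4-galactosidase-treated native protein. Run a mock digest, confirm removal and equal capture, and place the cutoff three standard deviations above the digested mean. Real positives should clear it and fall after digestion.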